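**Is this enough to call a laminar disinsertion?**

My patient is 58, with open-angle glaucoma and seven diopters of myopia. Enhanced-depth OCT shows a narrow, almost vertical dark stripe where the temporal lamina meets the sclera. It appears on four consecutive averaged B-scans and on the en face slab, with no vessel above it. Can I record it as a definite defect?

**Best answer:** Not yet. You have addressed noise and vessel shadow, but scleral birefringence can produce everything you describe. Collagen changes the polarization of the returning light, and a conventional scanner misses whatever no longer matches its reference beam.

Ask whether a nearby unit has polarization-diversity detection, since "swept-source" on the label is insufficient. Request a dense volume with balanced reference powers and two reconstructions from the orthogonal complex signals. Look for your stripe in |E1 + E2|² first. Once you have it, switch to |E1|² + |E2|² without moving the slice. A stripe that disappears was optical, while one that remains unshadowed favors true disinsertion. Cross-check the en face pair.

Meanwhile, note the scanner model and write, "Peripheral hyporeflective gap suggests a focal laminar defect; birefringence artifact cannot be excluded."

The sparse evidence suggests that most such gaps hold up, so do not dismiss yours. Nor should the myopia decide it, as that is not an established risk factor for the artifact.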